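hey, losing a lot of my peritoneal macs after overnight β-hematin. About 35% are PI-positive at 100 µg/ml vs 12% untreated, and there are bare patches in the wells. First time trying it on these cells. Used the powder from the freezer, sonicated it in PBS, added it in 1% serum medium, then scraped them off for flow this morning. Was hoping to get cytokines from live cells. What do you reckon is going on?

My best bet is that scraping is killing cells already stressed by a heavy crystal load. Peritoneal macs stick hard, and 12% death in the controls suggests some harvest damage. If the bare patches were there before scraping, though, you also have real toxicity or detachment, which is plausible with 100 µg/ml overnight in just 1% serum. In that case, 35% could be an underestimate if you discarded the floaters.

The next suspect is free heme in the powder, which is more toxic with little serum to bind it. Wash the crystals in 0.1 M sodium bicarbonate at about pH 9 until the supernatant is colorless, then in sterile water and PBS. Sonicate just before dosing, since clumps can overload patches of cells. Endotoxin is less likely to explain the deaths, but test for it before trusting the cytokines.

To separate these, run one plate with 0, 10, 25, 50 and 100 µg/ml in 1% and 10% serum, and image with PI and Hoechst directly in the wells at 6 hours and overnight. Scrape a duplicate set for flow. Low death in the wells but high death by flow points to harvesting, while death in the wells that follows dose means toxicity. Include the spun supernatant from your current stock too, because killing by that implicates something soluble.

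For the next cytokine run, I'd start with washed crystals at 25 µg/ml in 5 to 10% serum. Secreted cytokines need no scraping, so just collect the medium and spin out the crystals. For intracellular staining, add brefeldin A for the last four hours, lift with cold PBS containing 5 mM EDTA for 15 to 20 minutes, pool with the floaters, and use a fixable viability dye. If they still die, shorten exposure to 6 hours. Include an LPS control, as clean β-hematin alone may induce little cytokine, and IL-1β usually needs priming.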